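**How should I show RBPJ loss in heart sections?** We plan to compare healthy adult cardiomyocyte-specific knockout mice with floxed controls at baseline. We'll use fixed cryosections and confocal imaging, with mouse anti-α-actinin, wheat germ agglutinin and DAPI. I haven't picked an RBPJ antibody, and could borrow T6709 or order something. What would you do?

**Best answer:** The usual concern is assigning nuclei to the right cells, but your markers cover that. The subtler issue is that one probe must speak for every form of a target, and forms it can't recognise will read as absent. Sequence aligners do this when a duplicated gene's introns have diverged too far to match, making them seem deleted.

Baseline hearts have little Notch activity, so an antibody needing activated RBPJ would make your controls look deleted too. T6709 apparently behaves this way, and can leave resting myocardium unstained with the protein still present.

Order a total-RBPJ antibody such as Cell Signaling's rabbit D10A4. Start at 1:300 overnight at 4°C, with and without retrieval. Experience varies among labs, and the evidence is mainly chromogenic, so pilot both clones on your cryosections. Keep the D10A4 condition that best separates the genotypes' cardiomyocyte nuclei while non-myocytes stay positive.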